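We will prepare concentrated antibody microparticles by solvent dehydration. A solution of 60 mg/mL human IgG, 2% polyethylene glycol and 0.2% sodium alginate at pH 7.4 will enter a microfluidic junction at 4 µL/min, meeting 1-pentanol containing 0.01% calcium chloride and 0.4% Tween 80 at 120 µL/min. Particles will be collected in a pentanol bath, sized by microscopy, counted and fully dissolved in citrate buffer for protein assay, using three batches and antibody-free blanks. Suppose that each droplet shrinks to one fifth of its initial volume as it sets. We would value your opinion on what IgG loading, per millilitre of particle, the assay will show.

Let's start with the flows. We feed 240 µg of IgG per minute in 4 µL, which becomes 0.8 µL of particles. Can the pentanol take the other 3.2 µL? That is about 2.7% of its volume, against a water capacity of roughly 8%, so it won't saturate. Calcium arrives at about 0.1 µmol per minute, against roughly 0.02 needed to pair the alginate carboxylates, so that supply is adequate too.

Could antibody escape before setting? To lose even 10%, we would need 0.2 mg/mL in the outgoing pentanol. A large, charged protein is essentially insoluble there, and nonionic Tween 80 is a poor carrier for it in such an alcohol. Water leaves readily while IgG stays behind. We could lose some at the interface, but for droplets of roughly 100 µm, a monolayer of a few milligrams per square metre holds under 1% of the protein.

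We therefore expect about 60 × 5 = 300 mg of IgG per millilitre of particle, perhaps slightly less after handling. That is physically comfortable, since the protein occupies only about 22% of the volume. Citrate releases it by chelating calcium, and we should use the particle volume measured in pentanol, before any aqueous swelling.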